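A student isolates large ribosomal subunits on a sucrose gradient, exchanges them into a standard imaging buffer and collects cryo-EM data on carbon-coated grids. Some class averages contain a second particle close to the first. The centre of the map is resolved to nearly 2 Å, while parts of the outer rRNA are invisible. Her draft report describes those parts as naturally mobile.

**Does the sharp centre justify her description?**

No. Free subunits stripped of sucrose can aggregate and suffer peripheral damage while their cores stay excellent, even on carbon.

**What should she change?**

She should concentrate in about 12% sucrose and freeze grids at about 1.2%. Evidence for the optimum is thin, so she should also try nearby levels.

**How can she test her interpretation?**

She should reconstruct both samples from equally many particles and filter both to around 6 Å. If the missing rRNA appears with sucrose, its absence was probably an artefact.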